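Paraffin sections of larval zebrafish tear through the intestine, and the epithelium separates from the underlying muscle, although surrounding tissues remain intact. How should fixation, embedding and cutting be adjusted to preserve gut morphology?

The likeliest cause is shrinkage and brittleness from overprocessing, often made worse by gritty gut contents, so start by fasting the larvae for 24 hours and shortening the schedule.

Fix immediately after euthanasia, because the gut autolyses quickly. Use at least 20 volumes of fresh 4% PFA or 10% neutral buffered formalin overnight at 4°C with rocking. If you only need morphology, Dietrich's or Bouin's fixative often preserves the gut better.

Orient the larvae in 1% agarose for support. Dehydrate through 30, 50, 70, 95 and two changes of 100% ethanol for 10 to 15 minutes each, clear in xylene twice for 10 minutes, and infiltrate with three 20 to 30 minute wax changes at no more than 60°C. Keep the agarose about 2 mm thick so it infiltrates fully.

Soak the faced block on wet ice for 10 minutes, then cut slowly at 4 to 5 µm with a fresh blade. Float briefly at 38 to 40°C, collect on charged slides and dry overnight at 37°C.

Inspect a section before floating it. Scratches starting in the lumen indicate food, crumbling suggests overprocessing, and a soft centre means you need longer dehydration and infiltration. Gaps that appear only after floating mean the bath is too warm or the float too long. If separation persists, switch to JB-4 resin, which shrinks much less.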